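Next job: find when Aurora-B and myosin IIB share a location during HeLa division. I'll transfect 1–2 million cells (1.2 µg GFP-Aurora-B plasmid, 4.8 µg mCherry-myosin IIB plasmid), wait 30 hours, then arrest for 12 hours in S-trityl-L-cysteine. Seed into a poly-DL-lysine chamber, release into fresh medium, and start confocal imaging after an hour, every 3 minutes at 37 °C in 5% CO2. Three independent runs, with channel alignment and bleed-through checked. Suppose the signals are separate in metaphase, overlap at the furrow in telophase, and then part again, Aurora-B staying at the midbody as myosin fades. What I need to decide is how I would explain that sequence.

Both proteins are tagged and expressed from plasmids, so their locations could differ from those of the native proteins. To mislead here, the fusions would have to create the overlap, for example through aggregation or excess protein flooding the cytoplasm. Those faults would give persistent puncta or diffuse signal. They would hardly give an orderly meeting and parting that matches each protein's established behaviour, so the sequence can be taken at face value.

In metaphase, Aurora-B sits at inner centromeres with the chromosomal passenger complex, while myosin IIB is cortical and cytoplasmic. At anaphase, Aurora-B moves to the spindle midzone and equatorial cortex, and RhoA drives myosin assembly into the contractile ring. Ingression brings the ring onto the midzone, producing the telophase overlap. Once constriction ends, the ring disassembles and myosin disperses, while Aurora-B remains at the midbody to regulate abscission timing.

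I would describe this as transient colocalisation at the furrow. It marks when Aurora-B could act on myosin IIB, although confocal overlap alone does not demonstrate binding or phosphorylation.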